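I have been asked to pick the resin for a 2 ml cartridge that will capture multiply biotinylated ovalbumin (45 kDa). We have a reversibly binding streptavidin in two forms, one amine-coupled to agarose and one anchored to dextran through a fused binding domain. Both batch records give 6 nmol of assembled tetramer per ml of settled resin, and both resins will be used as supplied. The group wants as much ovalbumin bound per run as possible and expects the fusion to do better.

Both resins carry 6 nmol of tetramer per ml, and because the figures are molar, the fusion's extra mass is not inflating its entry. Capacity depends on ligand density multiplied by targets bound per ligand. Oriented anchoring loses when the beads saturate at so little fusion that a denser, amine-coupled resin outbinds them. With a third of the density, for instance, I would expect about half the capacity. Here there is no density gap, so efficiency decides, and the group's choice stands.

I will use the fusion resin. Taking two usable sites per tetramer and an efficiency of 0.75, I estimate 6 × 2 × 0.75 × 45 ÷ 1,000, or about 0.41 mg/ml. The agarose, at an efficiency of 0.5 because random coupling can block sites, comes to 0.27 mg/ml. The fusion cartridge should saturate near 0.81 mg, so I will load 80% of that, about 0.65 mg.

Those efficiencies are only starting values. I will do the usual overload check with 30 minutes of contact, subtracting flow-through and washes from the input and assaying the eluate.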